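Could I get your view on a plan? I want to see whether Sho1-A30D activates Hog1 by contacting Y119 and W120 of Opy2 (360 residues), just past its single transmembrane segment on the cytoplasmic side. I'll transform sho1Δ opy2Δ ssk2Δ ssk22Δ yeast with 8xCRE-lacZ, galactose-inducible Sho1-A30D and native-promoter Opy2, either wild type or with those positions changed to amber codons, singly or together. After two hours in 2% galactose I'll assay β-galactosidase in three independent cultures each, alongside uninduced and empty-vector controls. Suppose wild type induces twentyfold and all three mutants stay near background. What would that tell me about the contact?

Amber codons are stops, and you haven't included a suppressor tRNA, so Opy2 would end at residue 118 or 119. Could natural readthrough rescue it? At roughly a percent or less, that's unlikely from the native promoter. All three mutants therefore lose about 240 residues, essentially the whole cytoplasmic tail, including the Ste50-binding sites that recruit Ste11. With Ssk2 and Ssk22 gone, I'd expect background activity whether or not Sho1 touches those positions, so the result says nothing about the contact.

I'd make Y119A, W120A and the double substitution instead, confirm full-length expression and membrane localization, and repeat the assay. If induction drops, test association with Sho1-A30D by co-immunoprecipitation or crosslinking.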